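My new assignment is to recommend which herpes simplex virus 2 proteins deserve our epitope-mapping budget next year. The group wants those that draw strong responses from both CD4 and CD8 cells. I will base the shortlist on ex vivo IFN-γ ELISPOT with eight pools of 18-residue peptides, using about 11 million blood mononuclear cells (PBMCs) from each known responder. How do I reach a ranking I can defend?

I must put each whole sample through one anti-CD8 separation and assay both fractions. Eight pools and two controls in duplicate make 20 wells per subset. Two depletions would consume 20 million PBMCs, forcing me to drop proteins or replicates. One separation takes 10 million, and for these responses, bead-bound CD8 cells count about the same as CD4-depleted PBMCs. Capturing CD4 cells instead would understate their contribution.

I will use five washed M-450 Dynabeads per expected CD8 cell for 20 minutes at 4°C, save the unbound cells and wash the bound ones twice. Each fraction goes into 2.2 ml, plated at 100 µl per well for 24 hours.

Dose could also distort my shortlist. CD8 wells need 3.3 µg/ml per peptide, as a tenth of that can hide a real target. CD4 wells need 0.33 µg/ml, as the higher dose depresses their counts.

Agreement between preparations is not established near the detection limit, so borderline wells will not decide anything. I will rank background-subtracted spots per 500,000 starting PBMCs and nominate proteins clearly recognized by both subsets.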